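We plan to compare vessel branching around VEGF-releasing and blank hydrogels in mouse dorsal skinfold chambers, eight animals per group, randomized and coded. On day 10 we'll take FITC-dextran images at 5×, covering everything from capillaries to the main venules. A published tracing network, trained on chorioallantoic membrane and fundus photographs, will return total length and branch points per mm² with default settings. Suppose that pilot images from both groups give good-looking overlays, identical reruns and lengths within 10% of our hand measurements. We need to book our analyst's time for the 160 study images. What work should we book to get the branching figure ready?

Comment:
It's tempting to book just a batch run and some plotting, so we should work out how much the pilot has established. Identical reruns tell us that the network is deterministic, which means it would repeat any mistakes faithfully. Its training on other tissues is a reason for caution, but agreement with our hand measurements shows that it finds most of the vessel length in our images.

VEGF makes vessels leaky as well as making them grow, so escaped dextran could haze the treated fields and conceal capillaries. If that were severe, though, we'd expect poor overlays or larger length errors in the VEGF pilot images, and we saw neither. The same evidence argues against the default scale missing a whole class of vessels at 5×.

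What we haven't tested is the number going into the figure. Length barely changes when a tracing has a tiny gap, a short spur or a false connection, yet each alters the branch count. Dextran lights up vessels at several depths, so two that merely cross can be scored as a junction, and wide venules can acquire spurs when reduced to centerlines. VEGF should make the network denser, more dilated and more tortuous, all of which encourage those errors. Crossings in particular can rise faster than length does. We could therefore exaggerate the branching difference while retaining convincing overlays, and coding the animals wouldn't prevent it.

We'll book a short validation of branch points ahead of the full run, with time reserved for correction. The analyst should mark true junctions by hand in coded crops from both groups, spanning sparse and dense regions, then compare false and missed junctions by group. If errors are small and balanced, the defaults can process all 160 images. Otherwise, we'll use that reserved time to count sampled regions manually. We can't say that the counts are biased, but we think the chance is too high to skip a day or two of checking.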